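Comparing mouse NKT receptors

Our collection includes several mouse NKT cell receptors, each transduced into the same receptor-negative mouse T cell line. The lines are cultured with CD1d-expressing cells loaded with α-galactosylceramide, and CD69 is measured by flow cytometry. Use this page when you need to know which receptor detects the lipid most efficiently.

1. First sample at 2, 4, 6 and 20 hours, because timing guidance rests on sparse Jurkat data and mouse cells may differ.
2. Compare receptors early, provisionally at 4 hours, while the leading line is above baseline and gaining CD69. By the next morning, it may have plateaued and been joined by lines needing around ten times more lipid.
3. Harvest vehicle and anti-CD3 controls simultaneously, so that background and general responsiveness are judged at the same stage.
4. Treat overnight positivity as evidence of recognition only, since equal late signals cannot establish equal sensitivity.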